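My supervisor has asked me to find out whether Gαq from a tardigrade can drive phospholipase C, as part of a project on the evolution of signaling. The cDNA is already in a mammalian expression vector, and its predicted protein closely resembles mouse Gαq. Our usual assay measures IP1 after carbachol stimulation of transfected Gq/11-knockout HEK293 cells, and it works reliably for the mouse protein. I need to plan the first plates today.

It is tempting to swap plasmids and expect a somewhat smaller signal. But a nematode Gαq about 80% identical to the mammalian protein can give no detectable response here. It can also remain silent with the chaperone RIC-8A alone or extra M3 receptor alone, yet work with both. Perhaps folding and coupling are separate bottlenecks, though that is unproven. If my protein behaves similarly, troubleshooting one addition at a time would make both look useless. They must therefore go in together on the first day.

My main dish will be 10 cm across and hold 2.8 million cells. It gets 24 µg polyethylenimine with 3 µg tardigrade Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector.

I cannot assume that tardigrades share the requirement. It is documented for a single nematode protein and receptor, and experience elsewhere is mixed. To check, I will also run dishes omitting RIC-8A, M3 or both, topped up with vector. Each of the four gets a twin without Gαq. Mouse Gαq goes on the plate too, although its success will vouch only for the assay.

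Two days later, I will load a 384-well plate with 50,000 cells per well. They will spend 40 minutes at 37 °C in LiCl buffer with a carbachol series reaching 100 µM. From each IP1 concentration I will subtract the unstimulated value.

I will believe a response that is dose dependent and larger than its twin's across three independent transfections. If all four conditions are silent, I need to see whether the protein is made and where it sits before concluding anything.

For any later inhibitor work, I will let my curve set the carbachol dose, since the response may peak early. I will also verify inhibition with calcium measurements and keep the potency estimates separate.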